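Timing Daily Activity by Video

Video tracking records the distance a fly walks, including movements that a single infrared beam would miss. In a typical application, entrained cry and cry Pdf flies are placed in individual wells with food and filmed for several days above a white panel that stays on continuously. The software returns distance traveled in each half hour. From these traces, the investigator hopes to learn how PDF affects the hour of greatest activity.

Film both genotypes at several panel settings, giving roughly 30, 300 and 1,000 lux inside the wells at equal temperature. Brightness scarcely alters the timing of cry flies, but it can move double mutants from hours behind them to hours ahead, whatever instrument is watching. One setting therefore answers only for itself. Fit a cosine to each fly's second day, before the mutant rhythm fades, and compare circular mean peak times at every setting. Attribute a general advance or delay to PDF loss only when all settings agree on the direction.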